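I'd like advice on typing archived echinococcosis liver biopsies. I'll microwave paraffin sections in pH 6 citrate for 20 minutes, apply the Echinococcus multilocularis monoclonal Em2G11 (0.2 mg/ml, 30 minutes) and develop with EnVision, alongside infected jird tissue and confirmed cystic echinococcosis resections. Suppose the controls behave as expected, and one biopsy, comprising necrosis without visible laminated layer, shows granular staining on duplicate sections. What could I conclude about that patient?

The interpretation depends on what happens to Em2 before the antibody reaches it. This mucin-type antigen belongs to the laminated layer of E. multilocularis, and small fragments bearing it are shed into the surrounding necrosis and tissue. Its carbohydrate epitope is durable, persisting as host cells die and tolerating formalin, paraffin storage and hot citrate. A needle can therefore miss all recognisable laminated layer and still collect antigen, which would appear as granules.

The main alternative is that necrotic debris holds antibody or polymer nonspecifically, or retains peroxidase activity. Duplicate sections would reproduce such an artefact, so their agreement does not settle the matter. To mislead, however, the background would have to form distinct granules in this biopsy while sparing the cystic echinococcosis resections, which commonly contain necrotic debris too and receive the same antibody concentration. EnVision avoids endogenous liver biotin, and heating plus the usual peroxide block leaves little enzyme activity. Nonspecific staining of necrosis also tends to be a diffuse wash. With clean controls, this explanation is unlikely, and an adjacent section with a matched irrelevant antibody would check it easily, while also revealing any native brown pigment.

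The antigen's durability does impose a limit. A fragment can remain stainable long after the parasite that made it has died, so its presence identifies the species without showing that the lesion was active when sampled.

The patient can reasonably be typed as having alveolar echinococcosis due to E. multilocularis, with the granules representing shed Em2-positive particles. Visible laminated layer is not required for that reading. Viability, extent and treatment need imaging, serology and clinical assessment, while PCR could add confirmation, although a negative result from archived necrotic tissue would not overturn the staining.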